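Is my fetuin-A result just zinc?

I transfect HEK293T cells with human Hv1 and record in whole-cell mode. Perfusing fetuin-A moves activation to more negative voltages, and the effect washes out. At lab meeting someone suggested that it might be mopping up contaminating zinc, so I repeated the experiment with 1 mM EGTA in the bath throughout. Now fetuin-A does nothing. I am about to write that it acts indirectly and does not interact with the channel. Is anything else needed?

Yes, because that control cannot support your sentence. External EGTA alone shifts Hv1 activation by roughly −40 mV in these cells, which can leave a directly binding activator nothing more to do. You could get your result whether fetuin-A removes zinc or binds the channel. Do the mechanistic work without chelator.

1. Use a bath of 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, with no added divalents. The pipette gets 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose, pH 6.5.

2. Put 1 mM EGTA in a separate aliquot. Compare plain bath, fetuin-A, EGTA and the combination at matched pH. Pay particular attention to how far EGTA moves the baseline.

3. From −60 mV, give 1.5 s steps up to +60 mV every 10 s. Convert current using G = I/(V − Vrev), where Vrev is the reversal potential. Fit G = Gmax/[1 + exp(−zF(V − V½)/RT)], where V½ is the midpoint, z is the effective charge, and F, R and T have their usual meanings. Albumin at 500 µM is a useful positive control.

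4. Repeat with H140A, whose zinc affinity is about 30-fold lower. Zinc scavenging predicts a much smaller response, so an undiminished one argues against it.

5. Look for a specific contact by mutating the S3–S4 loop or swapping it with that of an unresponsive homolog. This loop matters for albumin, though your protein could bind elsewhere. H193 changes are ambiguous because that residue also coordinates zinc.

6. Test association by FRET or single-molecule colocalization, with an unrelated protein of similar mass as the negative control. Include EGTA samples, since association can survive when the gating effect disappears.

How chelators shift gating is still unsettled, and both mechanisms could contribute. Your original shift does not prove binding either, so base the conclusion on the last three steps.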